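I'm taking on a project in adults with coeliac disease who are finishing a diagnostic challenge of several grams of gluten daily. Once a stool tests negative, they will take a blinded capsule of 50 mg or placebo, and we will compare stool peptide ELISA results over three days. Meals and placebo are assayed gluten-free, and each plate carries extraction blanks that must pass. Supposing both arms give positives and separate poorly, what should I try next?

Contamination would be everyone's first guess, but assayed supplies and passing blanks make it a poor one. What both arms do share is a heavy exposure just beforehand, declared over on the strength of one observation. If the body releases something discontinuously, that observation may only have caught a lull, and more will emerge whatever is given next.

The diagnostic challenge could therefore be supplying positives to both arms. That would raise the apparent rate for 50 mg while narrowing its lead over placebo, and I might wrongly blame the assay's specificity.

In healthy adults, peptides from a gram-scale dose can come back after several negative days, a week or more later, possibly from retained gluten or uneven distribution in stool. Their levels overlap those from 50 mg, so raising my threshold would discard real detections too. I don't know that the timing holds in coeliac disease, and I'll have to test it.

I would first plot every positive against the last challenge day. Those within at least eight days of it can't be confidently assigned to the capsule, whatever negatives came between. For the next participants, I'd require two gluten-free weeks as well as negative stools, accepting that this interval is unvalidated. I'd collect every bowel movement, homogenise it and run two aliquots. The placebo arm stays on the identical schedule as my carryover check, since its positives should dwindle if the longer wait is enough.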